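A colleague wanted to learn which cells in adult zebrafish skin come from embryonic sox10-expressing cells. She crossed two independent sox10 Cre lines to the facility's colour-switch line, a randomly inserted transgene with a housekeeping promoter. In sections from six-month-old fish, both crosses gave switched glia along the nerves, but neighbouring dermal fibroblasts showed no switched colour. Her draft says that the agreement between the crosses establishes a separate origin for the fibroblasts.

Both crosses depend on one reporter insertion, so any cell type that cannot display it will look negative twice. Bright glia say nothing about its performance in fibroblasts. Mouse olfactory tissue has the same trap: CAG-CAT-EGFP can mark surrounding cells yet miss postnatal receptor neurons with P0-Cre or Wnt1-Cre, while ROSA26-lacZ with P0-Cre marks some of them. Results vary among laboratories and may not carry over to fish, so she should test her own line.

She should first repeat one cross with a reporter that has a different promoter and insertion site. Next, she should recombine each reporter in the germline and, at six months, divide labelled fibroblasts by all marker-positive fibroblasts. A value well below 100% makes absent labelling uninformative. Because that tests only expression, she also needs a broadly expressed Cre activated at the stage when her drivers act, to confirm recombination then.

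Antibody staining, with thresholds set on Cre-negative siblings, will make the reporters comparable. Her claim should wait until fibroblasts remain negative with a reporter that passes both tests.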